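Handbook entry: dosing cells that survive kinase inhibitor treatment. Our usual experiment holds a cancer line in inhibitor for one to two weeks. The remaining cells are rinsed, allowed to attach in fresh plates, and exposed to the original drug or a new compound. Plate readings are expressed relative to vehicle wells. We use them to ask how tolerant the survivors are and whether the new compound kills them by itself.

Verify that the kinase is working again before treating vehicle wells as a drug holiday. If it is still suppressed, those wells can exaggerate tolerance, and a supposed single agent is effectively part of a combination.

1. Collect lysates 0, 1, 3, 7 and 15 days after rinsing, as well as at dosing and readout. Handle the cells exactly as in the assay, since recovery may depend on the procedure.

2. Blot the target's phosphorylated and total forms, including untreated parental cells and survivors maintained on drug. From the phospho/total ratios, calculate (washed − maintained)/(parental − maintained). Zero means no recovery and one means the parental level. This is the measurement on which everything else rests.

3. Judge recovery from the target itself. Other receptors, such as EGFR and HER3, can restore phospho-ERK and phospho-AKT while it stays off.

4. Assay parental, maintained, freshly washed and newly recovered cells. Take the earliest recovered time, because tolerance reverses during a long wait. Give change from time-zero counts beside normalised viability, so that stalled controls are visible.

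5. In recovered cells, test the new compound with and without the original inhibitor, and retest tolerance. Killing by the compound alone supports independence from target inhibition. If sensitivity and tolerance disappear together, the question stays open.

6. Set the duration with a parental pilot, because slow responses may never reach half inhibition in a short assay. Run longer or quote IC30 if needed, and support tolerance with caspase activity normalised to viability.

7. Write "without concurrent target inhibition" only when activity was verified. Otherwise, state the time since washout and that suppression may persist.

These precautions rest on limited evidence, which fixes neither the recovery time nor the size of the bias, so establish your own time course. They matter less for drugs shown to wash out rapidly and for intentional combinations.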